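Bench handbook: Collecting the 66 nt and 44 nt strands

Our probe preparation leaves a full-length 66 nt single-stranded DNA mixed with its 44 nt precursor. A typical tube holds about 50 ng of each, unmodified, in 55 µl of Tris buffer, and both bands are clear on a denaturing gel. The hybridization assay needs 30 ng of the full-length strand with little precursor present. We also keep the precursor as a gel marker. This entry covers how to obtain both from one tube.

1. **Use SPRI beads at 35% isopropanol and 7.5% PEG.** Expect about three-quarters of the 66-mer and only a few percent of the 44-mer to bind. This much alcohol might seem enough to capture both, but shorter strands need considerably more. Half recovery takes about 39% even for 58 nt, and 48% for 37 nt. Moving to 38% improves our yield modestly but carries over several times as much precursor.

2. **Confirm that there is enough input.** Divide the amount required by the fractional recovery, separately for each length. For the probe, 30/0.75 gives 40 ng, so one tube should suffice.

3. **Work out the additions.** With sample volume X and isopropanol percentage Q, the final volume is V = X/(0.625 − Q/100). Use 0.375V of bead stock (20% PEG, 2.5 M NaCl), which holds PEG constant, and QV/100 of pure isopropanol. Our 55 µl sample takes 75 µl of beads and 70 µl of isopropanol.

4. **Dispense accurately, mix and let the DNA bind.** An error of three percentage points can more than double the precursor carried over.

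5. **Separate on the magnet and keep the liquid.** It contains nearly all the precursor. Wash the pellet with ethanol, dry it briefly and elute the 66-mer.

6. **Bring the saved liquid to 54.5% isopropanol.** Calculate from the original 55 µl, because the liquid already contains the first additions. V is now 687.5 µl, so add 183 µl more beads and 305 µl more isopropanol, then bind, wash and elute. The quarter or so of the 66-mer missed earlier will appear in this fraction too.

7. **Verify before committing samples.** Run each oligo alone at 32%, 35% and 38%, and measure input and eluate by fluorometry. Then check the mixture's fractions on a gel. The guide values come from a single bead formulation, and strands may bind differently when mixed.

8. **Reassess if the sample changes.** RNA, duplexes, modifications and PEG in the buffer all require fresh calibration. Choose another technique for strands near 20 nt, which bind poorly, or for pairs much closer than 20 nt, whose binding ranges overlap.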